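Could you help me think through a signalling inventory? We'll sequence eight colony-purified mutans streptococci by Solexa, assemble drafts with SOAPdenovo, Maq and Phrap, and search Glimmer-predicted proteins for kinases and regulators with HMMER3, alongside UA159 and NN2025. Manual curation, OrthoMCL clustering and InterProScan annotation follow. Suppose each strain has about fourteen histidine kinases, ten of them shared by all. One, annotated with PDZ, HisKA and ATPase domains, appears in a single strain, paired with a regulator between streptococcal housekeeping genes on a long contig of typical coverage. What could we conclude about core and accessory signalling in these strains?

You could conclude that these strains share a core of ten histidine kinases, with roughly four more per strain making up a variable accessory set. The PDZ-containing kinase and its neighbouring regulator are a credible accessory two-component system, found in only one of the strains sampled.

A lone gene with a PDZ domain might make you wonder about human or other foreign DNA in the library, since PDZ domains are so familiar from animal proteins. But they also occur widely in bacteria, and a HisKA and ATPase kinase beside a response regulator is a characteristically bacterial arrangement. Stray DNA in a library from a purified colony would normally form short, separate contigs at unusual coverage. To explain your gene, it would have to match the genome's depth and also be misassembled into streptococcal sequence on both sides. That is too unlikely to affect the reading, so count the kinase as part of that strain's genome.

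With about 70% of each strain's kinases shared, most of the sensing repertoire is conserved. Orthology to UA159 will let you name the characterised systems, such as VicRK, CiaRH and LiaSR, and see which fall in the core. The variable kinases are candidates for differences in how strains respond to their surroundings. A presence and absence table of kinases and partner regulators, set against a core-gene tree, will show whether that variation follows lineage and help you weigh acquisition against loss.

Here, core means shared by these ten genomes, and unique means unique among them, so wider sampling may shrink the core or reveal the PDZ kinase elsewhere. Its domains and regulator support a predicted signalling role, while its stimulus and target genes would be questions for a deletion mutant and expression work.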